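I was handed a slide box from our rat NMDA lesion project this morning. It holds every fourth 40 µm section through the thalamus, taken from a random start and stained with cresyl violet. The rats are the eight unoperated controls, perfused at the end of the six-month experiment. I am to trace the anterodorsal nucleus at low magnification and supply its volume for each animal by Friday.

Do I need another stain? Cresyl violet misleads when the boundary is the edge of neuronal loss, because glia in the damaged tissue stain too. Low-power tracing then finds about half the lesion, and less after long survival, so I would want NeuN. A one-hour T2 scan at 7 T would tell me whether an infusion had worked, while overstating the damage about fivefold. Labs have had mixed results with all that, so anyone measuring the lesioned brains should check it on our own material.

But these rats never had surgery. There is no infusion to verify and no gliotic border to find. I am outlining a healthy, darkly staining nucleus, which cresyl violet shows well, so I will use the slides as they are.

I will trace the nucleus on each section using consistent landmarks, add up the areas and multiply by 0.16 mm. As usual, I will calculate the Gundersen-Jensen coefficient of error and ask for intervening sections if it tops 7%. I can start this afternoon.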